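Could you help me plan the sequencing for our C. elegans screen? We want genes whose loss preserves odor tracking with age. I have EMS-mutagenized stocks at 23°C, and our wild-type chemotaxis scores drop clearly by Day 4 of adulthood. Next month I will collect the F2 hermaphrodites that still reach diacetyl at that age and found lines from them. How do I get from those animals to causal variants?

You can sequence only the lines you recover, and Day 4 hermaphrodites have nearly exhausted their self-sperm. Males help, but an early, brief FUdR treatment can raise the yield beyond mating alone, despite the drug's reputation for sterilizing worms.

1. Give the entire F2 population 25 µM FUdR from 48 to 72 hours after egg preparation, then wash it onto seeded, drug-free plates.
2. Select at 144 hours without sodium azide, and mate the pooled responders with unmutagenized Day 1 males.
3. Repeat the pulse and selection on their F2 until the population clearly beats age-matched wild type.
4. Establish 8 to 16 lines and retest on Days 4 and 5. Exclude those with better young-adult responses at a half-maximal stimulus, longer lives, or extended self-reproduction.
5. Backcross, reselect, and sequence to find variants that segregate with the behavior.

Evidence for the fertility gain is limited. First count viable offspring from pulsed and untreated Day 4 wild type, each with and without males, and size your collection accordingly.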